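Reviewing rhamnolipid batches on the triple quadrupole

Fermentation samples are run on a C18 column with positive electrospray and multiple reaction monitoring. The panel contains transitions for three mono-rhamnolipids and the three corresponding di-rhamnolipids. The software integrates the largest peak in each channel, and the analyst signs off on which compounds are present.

1. Overlay channels with matching chains. Electrospray can apparently add rhamnose to mono-rhamnolipids, so a correct transition cannot establish a di-rhamnolipid.
2. Require a separate peak, because genuine di-rhamnolipids normally elute earlier.
3. Flag weak di-rhamnolipid signals exactly beneath dominant mono-rhamnolipid peaks as suspected artifacts. Provisionally keep the mono-rhamnolipid, since calling it a fragment could discard the real product.
4. Inject both standards separately at sample-like concentrations, checking resolution and whether pure mono-rhamnolipid triggers the heavier channel. Sugar loss also occurs, and evidence for addition is limited.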